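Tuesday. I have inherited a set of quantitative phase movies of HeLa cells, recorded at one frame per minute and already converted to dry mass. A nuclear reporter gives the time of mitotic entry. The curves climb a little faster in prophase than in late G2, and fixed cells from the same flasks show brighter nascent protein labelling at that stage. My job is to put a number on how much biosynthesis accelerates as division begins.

Dry mass includes dissolved solutes, so whatever accompanies water into a swelling mitotic cell can appear in my curves. If a cell gains 2% in 15 minutes, another 0.3% inflates its rate by about 15%. Brighter protein labelling could simply coincide with that.

I therefore need new movies with vehicle or 10 µM EIPA, which inhibits sodium–proton exchange, present from one to four hours before mitosis onward. An independent volume measurement must show swelling suppressed, and G2 growth must hold. I also need ten-minute O-propargyl-puromycin pulses in both conditions, with prophase normalised to G2. If EIPA reduces translation, I cannot separate the two explanations.

For each cell I will fit G2's final 30 minutes and mitosis's first 15, ending before the premetaphase slowdown, divide each slope by its mean mass, and take mitosis over G2. With translation unchanged, the EIPA ratio is my better biosynthesis estimate, and vehicle minus EIPA is the swelling-associated share.

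This control rests on one drug in one suspension line, so I must measure its effect in HeLa myself.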